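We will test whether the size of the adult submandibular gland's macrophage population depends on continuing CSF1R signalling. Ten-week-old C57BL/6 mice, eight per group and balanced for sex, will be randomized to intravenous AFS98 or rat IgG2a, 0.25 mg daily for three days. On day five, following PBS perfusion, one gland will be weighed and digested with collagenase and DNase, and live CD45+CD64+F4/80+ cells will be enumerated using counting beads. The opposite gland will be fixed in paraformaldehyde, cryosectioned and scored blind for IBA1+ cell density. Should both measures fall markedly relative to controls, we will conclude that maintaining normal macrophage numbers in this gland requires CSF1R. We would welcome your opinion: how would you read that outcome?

The first thing I wonder is whether AFS98 could hide macrophages without removing them. It occupies CSF1R, which would compromise a gate based on CD115, but this panel does not use that marker. Its Fc portion might interfere with CD64 staining, and losing CSF1R signals might lower F4/80 expression. However, the isotype group receives the same Fc load, and neither effect would readily erase intracellular IBA1 staining in the opposite gland.

Collagenase can damage surface markers and release fragile cells unevenly, and counting beads cannot correct for cells that never leave the tissue. The sections bypass digestion, so that would not explain a fall in both measures. Perfusion removes blood cells from both groups alike. Gland swelling could dilute the density in sections, but it would show in the weights and would not lower the count per gland. The pronounced sex difference in this gland is covered by balancing the groups.

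I also ask whether coating macrophages with antibody could cause their clearance independently of signalling. A nonbinding isotype cannot exclude that entirely. Still, AFS98 blocks ligand binding, rat IgG2a is a comparatively modest recruiter of mouse killing mechanisms, and withdrawal of a survival signal is the more economical explanation. Reduced monocyte replenishment could contribute too, but the claim concerns maintaining numbers and does not specify where or how the receptor acts. The short course would make a negative result hard to interpret, but it does not weaken a marked fall.

I would go ahead as planned. If both measures fall markedly, I would be fairly confident that normal macrophage numbers in the adult submandibular gland depend on continuing CSF1R signalling, with little risk that staining or tissue handling produced the result.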